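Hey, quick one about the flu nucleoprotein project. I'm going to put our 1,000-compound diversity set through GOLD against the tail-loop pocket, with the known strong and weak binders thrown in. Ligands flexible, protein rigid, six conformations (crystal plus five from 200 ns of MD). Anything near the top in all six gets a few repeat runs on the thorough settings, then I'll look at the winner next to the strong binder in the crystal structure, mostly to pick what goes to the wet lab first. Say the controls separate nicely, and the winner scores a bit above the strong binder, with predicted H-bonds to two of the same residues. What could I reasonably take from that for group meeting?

Preparing the receptor does more than tidy it up. Removing the neighbouring subunit's tail loop exposes a pocket that can narrow during MD, while stripping waters and assigning protonation states changes which hydrogen bonds are available. Serious distortion would probably spoil the separation of your controls, though, so I wouldn't expect it to dominate here.

The winning pose might also fall apart once the protein can move and water competes for its contacts. Ranking well in six conformations makes dependence on one lucky geometry less likely, although it doesn't establish stability. That uncertainty matters for claiming a binding mode, but much less for choosing what to assay first. Similarly, GOLD scores tend to reward larger molecules, easily enough to explain a small lead, so compare heavy-atom counts and treat the winner and strong binder as roughly tied.

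For group meeting, you can reasonably say that the protocol distinguishes your known strong and weak binders, and that it found a consistently high-ranking candidate predicted to share two hydrogen-bonding residues with the strong one. That is a sound reason to send it to the wet lab first, ideally with a few chemically different runners-up. Whether it binds, and how tightly, is for the assay to establish.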